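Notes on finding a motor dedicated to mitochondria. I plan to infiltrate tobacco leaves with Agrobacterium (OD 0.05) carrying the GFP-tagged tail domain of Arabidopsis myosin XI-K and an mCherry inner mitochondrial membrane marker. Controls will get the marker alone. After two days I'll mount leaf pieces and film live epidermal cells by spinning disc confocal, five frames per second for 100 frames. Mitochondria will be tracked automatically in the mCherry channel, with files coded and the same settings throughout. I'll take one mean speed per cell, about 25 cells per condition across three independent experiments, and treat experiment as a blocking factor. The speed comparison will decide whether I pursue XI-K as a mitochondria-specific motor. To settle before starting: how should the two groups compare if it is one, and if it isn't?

Your comparison depends on what the tail does in the cell. It lacks a motor domain, so it acts as a dominant negative, competing for cargo adaptors and potentially interfering with endogenous myosins. If XI-K specifically drives mitochondria, they should slow down.

But consider what happens if it serves other cargo too. Plant myosin XI motors have overlapping roles, and XI-K is a major driver of ER movement and cytoplasmic streaming. Mitochondria are carried along by that flow as well as by any motors of their own. An excess of tail can therefore slow them without ever binding them, and it can also change actin organisation. This effect is likely to be large, comparable to what you would expect from blocking a dedicated motor. Because you track only mitochondria, coding and blocking cannot separate these explanations.

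I would also consider stress from expressing an extra protein, since your controls receive only the marker. At OD 0.05 for two days, general sickness is unlikely to cause a severalfold slowdown, and a matched GFP control would cover it. However, that control would look normal even if the tail stopped transport throughout the cell.

Expect slower mitochondria in the tail group whether XI-K is mitochondria-specific or a general transport motor, with the general role much the likelier. Unchanged speed would be expected only if XI-K contributed little or the construct failed to inhibit it, so this comparison should not decide whether you pursue it. Add Golgi and peroxisome markers, ideally imaged alongside mitochondria in the same GFP-positive cells, and include a measure of ER flow. A dedicated motor predicts slowed mitochondria with the others largely spared. I expect them all to slow, which would argue against pursuing XI-K as mitochondria-specific.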